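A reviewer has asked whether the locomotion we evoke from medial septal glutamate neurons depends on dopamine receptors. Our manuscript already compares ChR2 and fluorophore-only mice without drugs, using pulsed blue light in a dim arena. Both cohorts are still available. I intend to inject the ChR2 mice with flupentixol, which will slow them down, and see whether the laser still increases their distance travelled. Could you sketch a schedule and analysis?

Book both cohorts. Your manuscript's comparison remains valid, but it cannot tell you how a mouse on flupentixol responds to flashes. If the drug makes light delivery itself trigger movement, you could report dopamine independence for an effect that was actually blocked. Whether flupentixol does this is uncertain, and your fluorophore mice will provide the check.

Give half of each cohort drug first and half vehicle first, then swap after washout. Keep the off, on, off timing, power and previous exposure matched. Cover the fibre connections too, although shielding is an unproven safeguard.

For each session, calculate Δ as laser-on minus baseline metres per minute. Look first at whether flupentixol changes Δ in the fluorophore mice. Then calculate S = mean Δ(ChR2) − mean Δ(fluorophore) for each injection, with confidence intervals.

Tell the reviewer that a response survives only if S(drug) is reliably above zero, and that it is reduced only if S(drug) − S(vehicle) is reliably below zero. If both cohorts speed up and the intervals are broad, say that dependence remains unsettled.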